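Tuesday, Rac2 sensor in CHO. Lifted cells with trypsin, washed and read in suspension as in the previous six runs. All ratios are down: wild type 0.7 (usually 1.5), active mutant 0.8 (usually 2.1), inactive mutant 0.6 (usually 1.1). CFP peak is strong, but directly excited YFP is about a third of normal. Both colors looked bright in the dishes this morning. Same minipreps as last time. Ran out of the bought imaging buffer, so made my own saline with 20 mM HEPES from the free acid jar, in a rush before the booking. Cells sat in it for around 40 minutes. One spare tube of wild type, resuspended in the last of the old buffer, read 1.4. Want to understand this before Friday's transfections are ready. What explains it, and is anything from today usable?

Most likely my saline was acidic. HEPES free acid gives roughly pH 5 to 5.5 unless titrated, and I probably skipped that. Forty minutes would acidify the cells, quenching YFP far more than CFP. That fits the weak direct YFP and the near-normal tube in old buffer.

I'll check the leftover saline's pH. If any cells remain, YFP recovering after 15 to 30 minutes at pH 7.4 would confirm it. If the saline is already 7.4, I'll recheck the salts and osmolality.

Today's ratios aren't usable or correctable, even though the order held. The 1.4 only shows that the transfection and sensor worked.

For Friday, I'll remake the buffer, adjust to 7.4 with NaOH, and check that one wild-type sample reads near 1.5 before lifting the rest.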